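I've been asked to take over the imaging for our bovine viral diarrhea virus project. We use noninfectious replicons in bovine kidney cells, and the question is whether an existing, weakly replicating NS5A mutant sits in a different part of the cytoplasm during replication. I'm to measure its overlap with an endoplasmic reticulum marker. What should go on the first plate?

Against wild type alone, I couldn't separate the mutation from its weak replication. A plasmid is tempting, but some hepatitis C NS5A mutants cluster from plasmids and not in replicons, with results varying by lab. That is a reason to test our system too. I need mutants from other regions with equally poor RNA replication and equally little protein on imaging day. I'll score similarly stained cells blind, and call a shift specific only if those controls lack it. The plate gets four replicons: wild type, ours and two matched controls.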